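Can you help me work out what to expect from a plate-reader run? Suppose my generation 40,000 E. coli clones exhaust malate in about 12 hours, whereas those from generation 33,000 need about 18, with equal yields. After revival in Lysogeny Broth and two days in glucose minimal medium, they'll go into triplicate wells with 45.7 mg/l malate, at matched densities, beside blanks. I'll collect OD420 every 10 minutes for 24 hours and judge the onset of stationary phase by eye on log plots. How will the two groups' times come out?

Calling the onset of stationary phase by eye is somewhat subjective, but the error would need to approach several hours to blur this comparison. When a sole carbon source runs out, the log plot usually bends clearly into a plateau. With blank-subtracted readings every 10 minutes, you should place that bend within roughly half an hour to an hour, even at these low densities. That is small beside a six-hour gap, and matched inocula and equal yields keep the curves comparable.

Expect the generation 40,000 clones to level off at about 12 hours and the generation 33,000 clones at about 18, at similar final OD420. Both plateaus will be visible within your 24-hour run.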